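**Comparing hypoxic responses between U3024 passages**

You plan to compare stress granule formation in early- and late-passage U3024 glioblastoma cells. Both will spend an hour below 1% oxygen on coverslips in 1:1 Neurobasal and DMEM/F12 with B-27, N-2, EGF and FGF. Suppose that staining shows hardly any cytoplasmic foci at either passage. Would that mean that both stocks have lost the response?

The usual approach is to expose cells in their growth medium and take the count at face value, but Neurobasal may block granules in perfectly responsive cells. Thawing another vial would leave that problem in place. In pyruvate-free DMEM, around two thirds of U3024 cells form granules within an hour below 1% oxygen, so repeat the exposure there before judging either stock.

1. **Replace the whole medium.** About one hour before hypoxia, move both passages into high-glucose DMEM with glutamine, no sodium pyruvate and no serum. This is the most important change.
2. **Match the controls.** Give normoxic coverslips from each passage the same handling, so that any effect of the switch itself is visible.
3. **Lower the oxygen.** Remove half the medium to reduce the dissolved supply, then flush the chamber with nitrogen for ten minutes to get below 1%.
4. **Expose for one hour in total.** Use the wait to set out fixative and pipettes.
5. **Fix on opening.** Granules can disappear quickly, and in U251 cells they are gone within 15–30 minutes of reoxygenation. Do not stop to inspect the live cells or leave one passage waiting.
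6. **Score both markers.** Record the percentage of cells with cytoplasmic foci positive for TIAR and G3BP2.

Do not substitute a pyruvate-free version of your supplemented medium for step 1. Although pyruvate is the most plausible culprit, the full switch also takes away antioxidants and growth factors, which could make the cells more sensitive to hypoxia. It works in U3024 under either explanation. If the cause matters to you, add hypoxic and normoxic coverslips in the same DMEM plus 1 mM pyruvate.

Keep both stocks, and compare the passages using their counts in pyruvate-free DMEM.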